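Dear colleague,

To find HIV envelope proteins that are properly cleaved, vaccine researchers stain cells with antibodies against the receptor-binding site. A sugar chain beside that site can fend off the antibodies, so a plentiful, correctly processed candidate gets rejected.

Egg biologists face something similar when following DNA repair with an enzyme that labels breaks. In mouse eggs recovering without microtubules, labelling falls while the damage remains, probably because disordered chromosomes conceal the broken ends. In each case, something that is merely inaccessible gets recorded as gone.

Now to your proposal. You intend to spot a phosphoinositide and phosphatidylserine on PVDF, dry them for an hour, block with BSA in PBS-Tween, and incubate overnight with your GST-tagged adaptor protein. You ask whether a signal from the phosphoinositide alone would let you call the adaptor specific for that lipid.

Think of your head groups as the sites to be found, and of BSA as the sugar chain. Given a head start, this much larger molecule probably covers them, though that explanation is unproven. Pre-blocking can leave a phosphoinositide signal visible while erasing a phosphatidylserine signal, so your positive spot would not vouch for the blank one. You could claim a specificity that the adaptor lacks.

Those researchers need another probe or assay, whereas you can start by removing the head start. Make fresh 3% BSA in PBS with 0.1% Tween 20, add the adaptor at 1–5 µg/mL, and lay the dried membrane directly in it overnight at 4°C. The BSA will still coat the membrane while the adaptor competes for lipid. Run GST alone as a control, and confirm any preference with liposomes. Above all, have the adaptor in the dish from the moment that blocking begins.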